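Antibody staining helps vaccine researchers pick out cells that display plenty of properly processed HIV envelope protein. Sometimes it rejects a good candidate. A sugar chain overhangs the patch that the antibody grips, so an abundant protein gives almost no signal, although antibodies against other patches find it readily.

The difficulty reaches well beyond viruses. An antibody can count only what it can touch, and anything lying over its target makes the total look smaller.

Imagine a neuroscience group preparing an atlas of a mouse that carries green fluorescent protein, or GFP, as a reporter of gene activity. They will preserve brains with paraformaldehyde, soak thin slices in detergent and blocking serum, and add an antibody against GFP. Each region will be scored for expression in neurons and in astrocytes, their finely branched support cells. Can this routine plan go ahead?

The preservative works by linking proteins together, and such links can obstruct an antibody much as the sugar does. That is probably why astrocytes containing GFP can stain feebly in fixed brain while nearby neurons blaze. Like the rejected vaccine candidate, they would be written off, and the atlas would show a widespread reporter as mostly neuronal. How many cells are missed has not been measured.

The vaccine researchers switch antibodies, but here the known remedy is heat. Before blocking, the group should warm slices to 80°C for 15 minutes in 0.1 M Tris buffer, pH 8.0, with 50 mM glycine. They should compare these with unheated neighbouring slices at the same microscope settings, treating tissue from mice without GFP both ways too. If heating reveals more astrocytes and leaves those controls dark, the whole atlas should be made from heated slices.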